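Poor earthworm breeding in a natural soil can look like evidence of contamination when the soil is simply too dry. The standard watering percentage was chosen for artificial soil, and finer natural pores make less of that water available to worms.

A tiny contribution from the cholesterol transporter ABCA1 in a mouse serum assay can likewise look like failed induction. The expected size comes from human serum, which possibly contains more of the transporter's preferred acceptor. Both mistakes treat a value from one class as universal.

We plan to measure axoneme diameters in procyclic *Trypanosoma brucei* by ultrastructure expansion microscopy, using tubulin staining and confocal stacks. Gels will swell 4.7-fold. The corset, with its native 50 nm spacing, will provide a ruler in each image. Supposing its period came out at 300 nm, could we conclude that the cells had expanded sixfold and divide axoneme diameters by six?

The parts line up as follows.

| Source of the number | Applied to | Mistaken conclusion |
|---|---|---|
| Artificial soil | Natural soil | The soil is toxic |
| Human serum | Mouse serum | Induction failed |
| Corset | Axoneme | The axoneme is thin |

The corset's factor would make the axoneme seem to have swollen as much as the corset did. Axonemes actually expand about 4.8-fold here, so dividing by six would underestimate their diameter by a fifth.

A 300 nm period is normal for this corset, even when the gel, cell length and round axonemes all indicate about 4.7-fold. Structures in one cell probably expand according to their composition, so the apparent sixfold factor describes the corset alone. Calibrate axonemes against their own native diameter in control cells. For the corset, search about ten flat patches across 190–470 nm before choosing a narrower window, divide the measured period by 50 nm, and report that local factor separately from the gel's.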